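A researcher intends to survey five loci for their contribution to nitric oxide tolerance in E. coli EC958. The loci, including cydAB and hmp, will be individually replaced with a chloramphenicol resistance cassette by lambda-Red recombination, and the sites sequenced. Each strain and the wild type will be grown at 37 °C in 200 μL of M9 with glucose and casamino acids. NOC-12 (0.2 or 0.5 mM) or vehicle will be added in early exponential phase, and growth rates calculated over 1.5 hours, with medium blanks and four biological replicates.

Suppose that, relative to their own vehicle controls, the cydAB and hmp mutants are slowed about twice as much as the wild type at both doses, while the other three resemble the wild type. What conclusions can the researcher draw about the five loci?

Comparing each strain with its own vehicle control accounts for differences in baseline growth, so the extra slowing reflects greater sensitivity to the NO donor.

Could strain construction have caused it? A cassette can affect downstream genes, and recombineering occasionally leaves mutations elsewhere that sequencing the site would miss. However, hmp is transcribed on its own, and the gene immediately after cydAB, cydX, encodes a subunit of the same oxidase, so polarity there would implicate the same enzyme. Stray mutations would have to confer NO sensitivity in two separately made strains, and in just the two where known biochemistry predicts it. Hmp converts NO to nitrate under aerobic conditions, while cytochrome bd-I sustains respiration because it recovers rapidly from NO inhibition. The other three mutants carry the same cassette and underwent the same procedure without becoming sensitive, which argues against a general effect of either. Complementation would be formal confirmation, but a construction artefact is too unlikely to alter the interpretation.

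The negative results apply to the conditions tested, since a locus could be redundant here or matter mainly without oxygen.

The researcher can conclude that cydAB and hmp each contribute to NO tolerance in EC958, with the loss of either roughly doubling growth inhibition at both 0.2 and 0.5 mM NOC-12. The other three loci make no detectable individual contribution in this medium over these 1.5 hours.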